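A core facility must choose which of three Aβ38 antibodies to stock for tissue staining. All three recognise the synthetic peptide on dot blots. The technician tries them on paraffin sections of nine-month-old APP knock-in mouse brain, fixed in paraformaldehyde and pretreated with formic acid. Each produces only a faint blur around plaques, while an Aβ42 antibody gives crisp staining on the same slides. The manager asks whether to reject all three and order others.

Retest the antibodies on brain fixed in Bouin's fluid before rejecting any of them, because the control tissue may be at fault.

**Question 1. How could good antibodies give a blur when Aβ42 looks crisp?**

Paraformaldehyde combined with formic acid retrieval can leave Aβ38 hazy or invisible in knock-in mouse plaques, while hardly altering Aβ42. New antibodies would meet the same badly preserved target. Human plaques withstand such processing, which makes the routine seem safe, but mouse plaques look solid when fixed in Bouin's or Davidson's instead. Switching to citrate autoclaving will not clear the blur.

**Question 2. How is a fair test slide made?**

For 210 mL of Bouin's, add 50 mL of 37% formaldehyde and 10 mL of glacial acetic acid to 150 mL of saturated aqueous picric acid. Dry picric acid is explosive, so wipe up residues while wet. Perfuse a few mice with PBS and halve each brain. Without delay, immerse one half in Bouin's and the other in paraformaldehyde for 24 hours, using roughly twenty tissue volumes at room temperature. Bank tissue for nucleic acids separately.

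Dehydrate in 70%, 80% and 90% ethanol and three rounds of absolute ethanol, then clear in three rounds of xylene, with every bath lasting an hour. Embed and take sections of about 6 µm. After dewaxing, expose them to 98% formic acid for four minutes. Pair each candidate with the Aβ42 antibody, and stain further sections for N-terminal Aβ. Confirm dense cores using thioflavin S on an adjacent section that receives no formic acid.

**Question 3. How should the facility decide?**

Photograph both halves with unchanged settings and examine plaque edges and Aβ38 signal. A candidate that stains solid plaques only after Bouin's was being let down by fixation, and can proceed to ordinary specificity checks. One that fails in both halves while another succeeds can be dropped. The fixative effect is known only qualitatively, in NL-F and NL-G-F mice aged 4 to 12 months, so let these paired slides decide for the facility's own line and antibodies.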